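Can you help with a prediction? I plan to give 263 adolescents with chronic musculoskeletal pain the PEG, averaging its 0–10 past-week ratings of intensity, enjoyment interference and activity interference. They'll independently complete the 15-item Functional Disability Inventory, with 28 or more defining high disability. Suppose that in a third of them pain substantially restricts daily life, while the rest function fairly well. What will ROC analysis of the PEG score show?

I start with about 88 adolescents whose lives are substantially restricted and 175 who function fairly well. Their experience first becomes three recalled ratings, and I wonder whether the two interference items will just repeat intensity. They will certainly correlate with it, but they ask directly about enjoyment and activity, so someone who hurts yet carries on can say so. For the score to fail, those items would have to add almost nothing, and intensity itself would have to be nearly unrelated to disability. Neither is likely, since intensity usually tracks disability moderately and interference tracks it more closely.

Next the ratings are averaged. That smooths item noise but loses the distinction between severe pain with good coping and milder pain with heavy restriction. Interference supplies two-thirds of the score, so I expect some overlap between groups with most of the separation preserved.

Then I compare the score with the Functional Disability Inventory, which emphasises physical tasks and leaves some lost enjoyment uncounted. Cutting it at 28 also puts similar adolescents on opposite sides. These mismatches lower agreement, while shared self-report style raises it a little, and neither should overwhelm the common signal of restricted activity.

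I expect a curve well above the diagonal, with an area of roughly 0.80–0.85 and a 95% interval of about ±0.05–0.06. The best cutoff will probably lie around 5–6, with sensitivity and specificity each roughly 70–80%. That would support the PEG as a useful brief screen for high self-reported disability, although establishing that it beats intensity alone would require comparing the two curves.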